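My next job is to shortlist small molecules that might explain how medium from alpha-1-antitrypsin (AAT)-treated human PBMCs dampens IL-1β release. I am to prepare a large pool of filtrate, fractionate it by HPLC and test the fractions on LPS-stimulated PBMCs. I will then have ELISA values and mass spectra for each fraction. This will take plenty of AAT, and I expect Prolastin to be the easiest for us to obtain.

Make the pool with native Zemaira, and confirm that it suppresses release before fractionating. My whole shortlist depends on having activity to follow. Zemaira filtrate takes roughly a quarter to a half off IL-1β release, but Prolastin filtrate has no detectable effect. Recombinant and affinity-purified AAT are no better, and oxidizing Zemaira abolishes its effect. Buying for convenience could leave me separating an inactive pool.

I will exchange the protein into PBS, keep oxidants away, and give PBMCs 4 mg/ml for 30 minutes in serum-free RPMI. After 3 kDa filtration, I will test a portion on fresh cells with 1 µg/ml LPS for six hours. Filtrate from PBS-treated cells sets my baseline, and AAT incubated without cells checks for carryover.

It is tempting to search only for sulfur compounds, as free Cys232 probably underlies Zemaira's activity. Yet some other oxidation-sensitive feature may be responsible, and the inhibitor is unidentified, so I will keep the search broad. Nor can I assume that reducing Prolastin would rescue it. That material would first have to work beside Zemaira in several donors. I am ordering enough Zemaira from one lot for the whole pool.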